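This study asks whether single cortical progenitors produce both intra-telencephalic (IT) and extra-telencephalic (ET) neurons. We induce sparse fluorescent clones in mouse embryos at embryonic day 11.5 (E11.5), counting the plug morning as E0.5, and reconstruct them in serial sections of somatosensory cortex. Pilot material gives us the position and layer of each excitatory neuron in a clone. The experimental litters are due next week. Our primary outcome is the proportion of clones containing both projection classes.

IT identity will be assigned by positive labeling from the corpus callosum. Immature IT neurons broadly send axons into this tract, including many that later withdraw them, whereas ET neurons almost never do.

We will not infer IT identity from the absence of subcortical tracer. Small internal capsule or peduncle injections mainly label E13.5-born neurons and miss the E12.5 cohort, which is also non-callosal. A clone's oldest members could thus be called IT, giving it the wrong composition and an apparent IT-first order.

1. At postnatal day 5 (P5), before major pruning, we will inject 0.5% fluorescent cholera toxin B into the callosum opposite the hemisphere to be reconstructed.
2. Starting sites will be 1.0 and 1.4 mm behind bregma and 0.5 mm lateral. Each will receive about 460 nl, spread over depths of 1.05–1.35 mm, at no more than about 9 nl per second. Pilots will confirm confinement to the tract after two hours.
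3. At P10, we will require labeling in most upper-layer and layer 5A neurons and roughly 30% of layer 5B and 6 neurons. Poorly filled brains will be rejected because they inflate ET counts.
4. Some pups will receive a second color subcortically. Double labeling should be almost absent, and callosal tracer should largely avoid CTIP2-positive cells.
5. Callosally labeled clone members will be scored as IT, and negative deep-layer members as presumptive ET. In pups given both tracers, cells with neither will be reported separately and stained for TLE4.
6. We will divide the number of clones containing both classes by all reconstructed clones, noting how many calls depend on unlabeled cells.

Callosal labeling is better established as specific than as complete in deep layers, so a missed IT cell could make a clone look mixed. We will draw no conclusions about ET subtypes or adult connectivity.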